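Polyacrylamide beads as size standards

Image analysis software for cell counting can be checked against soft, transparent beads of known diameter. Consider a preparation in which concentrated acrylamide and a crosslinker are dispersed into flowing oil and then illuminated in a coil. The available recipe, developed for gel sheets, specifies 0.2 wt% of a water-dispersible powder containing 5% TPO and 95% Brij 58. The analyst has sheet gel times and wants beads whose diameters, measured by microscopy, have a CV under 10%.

A sheet recipe conceals the effect of the powder's surfactant, which reduces interfacial tension and can replace orderly dripping with an irregular jet. The analyst should therefore dilute the powder in tenfold steps and adopt the smallest amount that reliably gels a film. This may be a hundredfold less. Cure is then secured by concentrated monomer and a residence time (illuminated volume divided by total flow) of at least ten gel times. Reasonable starting values are 0.001 wt% powder, 25 wt% monomer and 20 minutes. These derive from another monomer, so verify both bead diameters and FTIR conversion.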